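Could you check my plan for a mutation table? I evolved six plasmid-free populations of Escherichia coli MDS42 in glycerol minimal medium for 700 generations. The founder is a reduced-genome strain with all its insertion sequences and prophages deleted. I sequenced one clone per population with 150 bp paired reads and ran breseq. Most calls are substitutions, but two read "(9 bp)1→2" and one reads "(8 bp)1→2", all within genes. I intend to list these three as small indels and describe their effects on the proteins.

Go ahead and list all three as small tandem duplications. Calls of this size need a second look when the organism carries active insertion sequences. Many of those elements copy a few bases of their target as they insert, and breseq can report the copied bases while omitting the kilobase or so between them. Your founder has had its elements deleted and has no plasmid to supply one, so that explanation does not apply.

Count each call as one event and add only the stated length to the gene. Each 9 bp duplication preserves the reading frame and adds three codons. Translate the edited sequence to check that the new junction does not create a stop, and note whether the extra residues fall in a conserved domain.

The 8 bp duplication shifts the frame. Find the first stop codon in the new frame and report how much of the normal protein is lost. Finally, look for genes mutated in several populations, since those are your best candidates for adaptation to glycerol.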